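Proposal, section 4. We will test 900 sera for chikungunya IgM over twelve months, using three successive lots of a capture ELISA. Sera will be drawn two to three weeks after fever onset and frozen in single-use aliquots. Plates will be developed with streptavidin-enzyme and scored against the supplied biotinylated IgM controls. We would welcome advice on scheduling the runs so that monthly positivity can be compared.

Review. The usual objection, that blood may be drawn before IgM appears, is met by your sampling window.

My concern is that reagents will change with the calendar, while the check on each run exercises only some of them. When an unmonitored component changes over time, its failure is easily mistaken for a change in the thing being studied.

Here the unmonitored components are the antigen and the detection antibody. Patients need both to give a signal, whereas biotinylated IgM sticks to the plate and takes up streptavidin directly. A lot with weak detection antibody could therefore pass every run while missing every case, and your graph would show transmission stopping for four months. Extra replicates would only repeat the error.

Build the schedule around the rule that no negative counts unless an independently confirmed chikungunya IgM serum reads positive in that run. Secure a year's supply of one weak, reliably positive serum and one negative serum. Order each lot early enough to overlap its predecessor, and compare the two on 8 to 10 known sera, from negative through weak to strong, before switching. Chart the weak serum's optical density and ratio to cutoff by run and lot, with limits at the mean plus or minus three standard deviations of repeated good runs. Reserve a day each month for repeats, and keep any run in which that serum fails out of the monthly figures until its samples are retested.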